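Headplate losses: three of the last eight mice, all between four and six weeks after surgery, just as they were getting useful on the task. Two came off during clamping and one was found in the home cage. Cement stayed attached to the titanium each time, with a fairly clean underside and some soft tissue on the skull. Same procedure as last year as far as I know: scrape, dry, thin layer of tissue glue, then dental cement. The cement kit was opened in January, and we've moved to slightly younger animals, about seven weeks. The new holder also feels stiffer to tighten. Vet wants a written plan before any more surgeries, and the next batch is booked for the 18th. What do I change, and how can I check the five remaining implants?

The bond is failing at the skull, most likely because tissue is growing under a weak glue layer. Younger, growing skulls and extra clamping strain could contribute, but the holder alone explains the cage loss poorly.

I'd give the vet this plan:

1. Remove all periosteum, lightly score the bone, and get it completely dry. Keep tissue glue to the skin edges, and bond directly to bone with Super-Bond or C&amp;B Metabond, etching as directed and covering all exposed skull.
2. Return to last year's age, or at least eight to ten weeks, even if that means postponing.
3. Replace the opened cement and catalyst.
4. Clamp a spare plate in the holder. If it twists or shifts, realign the holder or use the old one.
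5. Have a colleague watch the first surgery, and review at eight weeks. If losses continue, add anchor screws.

Pause fixation for the remaining five until the holder passes. With the vet, inspect them under magnification and brief isoflurane for gaps, discharge, odour or movement relative to the skull under gentle forceps pressure. Then check margins and weight daily. Any loose implant needs same-day veterinary assessment, as cementing over it traps infection. Agree beforehand on analgesia and criteria for repair or euthanasia, and ask for a culture if there is discharge.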